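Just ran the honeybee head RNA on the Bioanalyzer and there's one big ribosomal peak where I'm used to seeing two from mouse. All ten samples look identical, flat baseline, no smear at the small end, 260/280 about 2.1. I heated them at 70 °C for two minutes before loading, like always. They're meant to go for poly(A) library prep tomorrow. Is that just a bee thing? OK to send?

Yes, it's a bee thing, and they're fine to send. Honeybees, like most insects, have a hidden break in their 28S rRNA. The molecule is cut into two similarly sized pieces during normal processing, and these are held together by hydrogen bonds. Heating to 70 °C separates them, and both run at about the same position as 18S, giving you one big peak or a tight doublet. The mRNA is unaffected, so poly(A) selection will work as usual.

Degraded RNA would show a raised baseline, a shrinking ribosomal peak and a build-up of short fragments, often varying between samples. Your flat, identical traces are just what intact bee RNA looks like, and a 260/280 of 2.1 is normal.

A few things will help tomorrow go smoothly:

- Tell the facility that these are insect samples with a 28S hidden break, and attach the traces. Otherwise their own quality check may flag them and hold up the job.
- Ask them to disregard the RIN and the 28S:18S ratio. Both assume two ribosomal peaks, so the RIN may be low or missing even for excellent RNA.
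- Ask for the standard fragmentation time for intact RNA, so that nobody shortens it or switches protocol on the strength of a misleading score.
- Check the amount against their requirements, ideally by Qubit. Standard poly(A) kits commonly take around 100 ng to 1 µg, though facilities often want extra for their checks.
- Keep the tubes at −80 °C, ship on dry ice and hold back a small aliquot of each if you can spare it.

If the facility wants proof, run an aliquot of one or two samples without the heating step. The halves should stay together and the 28S peak should reappear. There's no need to delay the shipment for that or to extract again, and for future bee samples you can simply skip the heating if you prefer seeing two peaks.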